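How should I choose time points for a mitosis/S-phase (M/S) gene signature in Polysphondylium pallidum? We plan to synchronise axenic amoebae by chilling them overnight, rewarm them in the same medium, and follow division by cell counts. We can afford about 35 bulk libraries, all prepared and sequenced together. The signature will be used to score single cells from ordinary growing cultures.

Best answer: Batch effects are the usual fear with a time course, but processing everything together takes care of that.

Think instead about using cells fresh from a stress to represent cells that never had one. Their first cycle may be tightly aligned and still have abnormal expression. Transcripts also tend to peak ahead of the event they serve, so by the time counts jump, the RNA may describe the next phase.

Your stress is the chill, and your late indicator is the cell count. If you label the first burst of division M/S, you could collect growth genes and end up calling growing cells mitotic.

That is the trap in cold-synchronised Dictyostelium. Its sharp first division, at 2–3 hours, poorly reproduces the normal M/S program, probably because of the cold. There you should contrast 5–7 hours, the run-up to the second division, with the growth phase at 3 hours.

For your species this is only a suspicion, and the hours need finding afresh. Sample hourly through two divisions and bin genes by peak hour. Cluster your untreated single cells separately, then test which bins overlap the markers of the cytokinesis cluster and which overlap those of the translation cluster. Let those overlaps set the windows. If the pattern carries over, take M/S from just before the second division and the reference from the preceding growth phase.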